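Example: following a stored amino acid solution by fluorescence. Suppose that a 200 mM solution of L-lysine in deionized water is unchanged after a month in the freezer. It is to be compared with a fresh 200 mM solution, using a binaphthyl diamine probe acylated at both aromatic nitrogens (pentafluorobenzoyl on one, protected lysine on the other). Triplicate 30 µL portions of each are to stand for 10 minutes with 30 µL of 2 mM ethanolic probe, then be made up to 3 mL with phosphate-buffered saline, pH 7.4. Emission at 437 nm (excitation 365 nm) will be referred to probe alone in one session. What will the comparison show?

I start with what a fluorescence comparison like this relies on: a clean, dissolved amino acid, with nothing else that reacts, quenches or emits. Such probes are normally characterized with simple solutions of pure amino acids, and lysine in deionized water is exactly that, provided the frozen tube is fully thawed and mixed.

Could the buffer distort the signal by changing the protonation or stability of the probe-lysine product? It could affect the absolute brightness, but to distort the comparison it would have to treat the two samples differently. Each ends up with 2 mM lysine and 20 µM probe in the same buffer. Even if lysine nudges the pH, it does so equally, and with matched reading times any decay is shared too.

I also notice that lysine is in hundredfold excess over probe, so the response might be near saturation. That could hide a modest loss in a degraded sample, but it cannot create a difference between identical ones.

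I therefore expect the stored and fresh solutions to give the same emission at 437 nm relative to probe alone, within replicate scatter, for a stored-to-fresh ratio of about one.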